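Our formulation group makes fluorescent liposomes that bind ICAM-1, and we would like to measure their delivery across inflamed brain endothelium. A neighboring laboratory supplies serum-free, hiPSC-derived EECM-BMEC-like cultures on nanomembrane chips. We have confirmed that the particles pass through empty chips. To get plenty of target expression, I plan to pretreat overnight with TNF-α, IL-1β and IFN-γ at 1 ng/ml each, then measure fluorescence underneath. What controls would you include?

Your most important control is evidence that cells still cover the membrane. This mixture can strip cells from these cultures at a tenth to a twentieth of your planned dose, and liposomes passing through the holes would look like successful delivery.

Before using any particles, treat chips apically overnight with 0, 1, 10, 25, 50 and 100 pg/ml per cytokine. Survey each complete membrane under phase contrast while the cells are alive, and log gaps and ruined chips.

Then test for invisible leaks with an hour of lucifer yellow. System permeability Ps is the amount collected divided by the product of input concentration, time and area. Remove the coated, cell-free chip's contribution Pm using 1/Pe = 1/Ps − 1/Pm. Aim for Pe near or below 0.6 × 10⁻³ cm/min, with raised ICAM-1 and preserved nuclear counts.

Around 10 pg/ml should give modest ICAM-1 induction. Expect more target at 25 pg/ml, but mostly broken barriers. Your pilot must confirm this, because the guidance reflects a single line. At the chosen dose, compare targeted and untargeted liposomes on stimulated and resting chips.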